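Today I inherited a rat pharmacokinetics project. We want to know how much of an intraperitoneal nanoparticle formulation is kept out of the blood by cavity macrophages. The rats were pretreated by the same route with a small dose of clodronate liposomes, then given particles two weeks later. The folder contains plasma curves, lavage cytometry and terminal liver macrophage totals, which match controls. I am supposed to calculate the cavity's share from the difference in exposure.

That subtraction assumes the liver was untouched. In mice, even 0.0625 mg empties the cavity without obvious neutrophilia yet wipes out most Kupffer cells, and apparently some omental macrophages. Initially TIM4-negative recruits restock the liver, so matching totals cannot reassure me.

I cannot assume the same dose response or markers in rats. I will request liver and omental counts one day after dosing, with controls, and compare later TIM4-positive fractions once the stain is validated. Meanwhile, I must treat the exposure difference as potentially involving several macrophage populations.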